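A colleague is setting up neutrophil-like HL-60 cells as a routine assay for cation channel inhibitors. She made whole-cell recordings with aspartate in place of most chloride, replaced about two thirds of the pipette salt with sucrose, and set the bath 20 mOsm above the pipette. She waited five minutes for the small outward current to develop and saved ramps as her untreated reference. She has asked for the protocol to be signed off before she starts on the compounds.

The reference cannot yet be called a cation current. In primary neutrophils, dialysis opens LRRC8A anion channels without any swelling, so the extra 20 mOsm offers no assurance. Nor does removing chloride. Even gluconate has roughly one sixth of chloride's permeability, and aspartate should not be presumed better. A compound that blocked anion entry could be scored as a cation channel inhibitor.

The essential revision is to include 100 µM NPPB in all bath solutions, or alternatively 10–20 µM DCPIB. Tamoxifen is unsuitable because its slow block is followed by nonspecific leak. She should first establish that her chosen blocker spares the target, preferably using amphotericin perforated patch, where the anion current should barely develop. She could run the entire assay that way if she needs no pipette-delivered chelators or messengers and can tolerate occasional spontaneous oxidase activity.

Next, she should restore the pipette salt. Cutting ionic strength to a third can increase the anion current about fourfold. The target is about 150 mM, calculated as half the sum of each ion's concentration times its squared charge. Gluconate should be the main anion on both sides. Proton current can be suppressed with 100 µM free Zn²⁺, with total zinc and calcium increased to offset gluconate binding.

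She should then follow a few cells from rupture to the end of a mock assay. Warning signs are gradually increasing outward rectification, instantaneous activation, missing tail currents and decay during steps beyond about +90 mV, although contamination can occur without decay. The direct check is to perfuse chloride in place of gluconate, with free divalents unchanged and junction potentials corrected. A larger outward current shows that anion channels remain open.

HL-60 cells may behave differently from primary cells, and support for NPPB in gluconate is qualitative. Approval should wait until her own residual proves small beside the target.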